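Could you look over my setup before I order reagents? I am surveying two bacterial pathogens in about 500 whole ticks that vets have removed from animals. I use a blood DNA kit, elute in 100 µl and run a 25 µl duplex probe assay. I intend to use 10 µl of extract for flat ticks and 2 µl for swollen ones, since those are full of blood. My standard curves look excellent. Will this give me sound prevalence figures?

Drop to 2 µl for the flat ticks too, and run everything in duplicate. Ticks that have attached to a host can inhibit qPCR without any visible blood, even after a blood kit. The usual sign is total loss of a target in some extracts, with normal Cq values in the rest. Standard curves and a few spot checks will miss that, and your prevalence would come out too low.

Reports from different labs conflict, so confirm the volume with your own reagents. Pick 40–50 negative extracts representing every host species and feeding stage. Add about 10,000 copies of each target per reaction to the master mix, and run each extract at 2, 5 and 10 µl next to a spike-only control. Look at Cq, but above all count the wells that fail, target by target, because one can amplify while its partner disappears. Accept only a volume with no failures, going below 2 µl if needed.

If very light infections matter, add replicates, or screen at 10 µl and repeat every negative at the validated volume.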